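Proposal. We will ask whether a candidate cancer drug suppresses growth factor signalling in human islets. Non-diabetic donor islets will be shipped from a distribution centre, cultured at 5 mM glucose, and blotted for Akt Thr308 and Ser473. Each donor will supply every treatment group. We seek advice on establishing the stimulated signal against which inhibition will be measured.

Review. Donor variation would be the usual objection, but comparing treatments within donors answers it.

My concern is that the living material undergoes heavy processing before its normal response is tested. Cells adapt to such treatment, often by turning functions down. Harshly stalling ribosomes to preserve their protein contacts, for instance, can diminish those contacts, probably because cells halt translation initiation. Here, isolation and shipping might leave so little stimulated signal that a real inhibitor would look harmless.

Such islets can be insensitive to insulin and IGF-1 despite the donor's health, partly because sustained mTOR/S6K1 activity, possibly stress-induced, disconnects the receptor from Akt. Not every laboratory sees this, so the applicants should test for it. I recommend 90 minutes with 100 ng/mL IGF-1 plus MSDC-0160, which damps mTOR, piloted at 10, 20 and 50 µM against vehicle and each agent alone. Both sites should rise relative to total Akt. Unless IGF-1 suffices reproducibly, they should test their drug against the response restored by the lowest effective dose.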